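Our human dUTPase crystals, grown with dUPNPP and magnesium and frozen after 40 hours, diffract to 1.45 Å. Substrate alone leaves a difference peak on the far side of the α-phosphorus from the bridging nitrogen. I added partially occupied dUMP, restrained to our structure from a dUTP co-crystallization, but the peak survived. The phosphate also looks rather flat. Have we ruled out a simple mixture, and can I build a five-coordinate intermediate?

A mixture is still possible, because you may have tested the wrong product conformer. Rapidly hydrolysed dUTP can yield relaxed dUMP, as soaking does. Product generated slowly within the lattice can keep its new oxygen on the attack axis, even after metal and leaving-group density disappear. Two opposed tetrahedra also average to something flat.

1. Repeat the dUPNPP co-crystallization exactly and let it age without replenishment. These crystals will supply your reference.
2. Assay drops for a first-order rate constant k. Allow about 3/k for 95% conversion, harvesting at several ages because crystal rates can differ.
3. Accept crystals whose omit maps show a well-defined monophosphate and no β- or γ-phosphate.
4. Build the product from a ligand-free start in several crystals. The pose difference is documented for only one enzyme, so check whether yours places an oxygen in the peak.
5. Refine substrate at q and aged product at 1 − q, both tetrahedral, taking q from the leaving group.

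If the peak clears and the leaving group is weaker than the α-phosphate, your data do not require an intermediate.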